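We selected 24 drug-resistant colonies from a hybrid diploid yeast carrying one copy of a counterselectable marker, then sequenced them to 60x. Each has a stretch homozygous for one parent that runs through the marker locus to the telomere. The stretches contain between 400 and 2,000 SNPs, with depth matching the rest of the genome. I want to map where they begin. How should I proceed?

Map the boundaries directly from your calls. Diploid genotyping errors can mimic tracts of fewer than about ten SNPs, especially two or three sharing the same reads. Your smallest tract contains 400, far beyond the reach of such local errors, so spore confirmation is unnecessary.

For each colony, report the interval between the last heterozygous marker and the first marker of the continuous homozygous stretch, then plot those intervals along the arm. Unchanged depth argues against deletion, and the pattern fits mitotic crossing over or break-induced replication.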